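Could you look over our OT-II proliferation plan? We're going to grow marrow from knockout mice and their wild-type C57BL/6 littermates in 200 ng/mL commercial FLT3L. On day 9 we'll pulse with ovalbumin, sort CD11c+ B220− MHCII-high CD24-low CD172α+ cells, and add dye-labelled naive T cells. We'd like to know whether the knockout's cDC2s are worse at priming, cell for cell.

First find out what that gate contains in each genotype. In FLT3L marrow cultures, about half of it can be CD115+ CX3CR1+ DC-lineage precursors. These take up more ovalbumin than cDC2s but are poor at priming naive T cells. A knockout that merely changed their share could be mistaken for one that changes cDC2 function. High MHCII doesn't rule them out, and neither would Zbtb46.

1. Stain one unstimulated culture per genotype on day 8–9. The pattern is known only with in-house FLT3L at a nominal dose far above yours, so this pilot decides your gate.
2. Keep the cells at 4°C for a 20-minute Fc block and a 30-minute stain. Add a viability dye, CD115, CX3CR1 and CD83, with a fluorescence-minus-one control for each new antibody. Display CD115 against CX3CR1 for live cells in your gate.
3. If both genotypes have very few double-positives, make sure that the antibodies label fresh marrow monocytes, then sort as you intended.
4. If either has many, collect double-positive, double-negative and unsplit cells, and compare their priming and their survival in coculture. The CD115− CX3CR1− fraction gives you cDC2s that prime CD4 cells well. Use it by default if you can't fit in the pilot.
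5. For each assay, give the day 9 cells 100 µg/mL ovalbumin for 30 minutes at 37°C before washing, staining and sorting. Titrate them against 25,000 labelled naive OT-II cells per well, and read dye dilution after three to five days.
6. Record subset frequencies for every culture. If the genotypes differ in maturity, split the double-negatives into mature CD83+ and immature CD83− cells and compare like with like.

Conclude that the knockout impairs cDC2 priming if the deficit appears between equal numbers of matched cDC2s, and report any shift in precursor frequency as a separate finding.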